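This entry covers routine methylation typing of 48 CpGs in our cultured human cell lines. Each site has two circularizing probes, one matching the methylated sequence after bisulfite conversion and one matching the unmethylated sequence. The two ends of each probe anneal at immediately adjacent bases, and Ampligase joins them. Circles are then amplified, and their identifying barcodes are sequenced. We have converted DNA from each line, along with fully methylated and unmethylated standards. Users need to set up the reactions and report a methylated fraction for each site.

Use the standard ligation protocol and the usual PCR mix. Nucleotide concentration becomes a special concern when Stoffel fragment must copy a gap of about 100 bases in converted DNA before ligation. There, more dNTP can mean fewer inserts, and 5–50 nM overnight near 50 °C is a reasonable start. Results for that chemistry differ between labs, so anyone adopting it should check with a sequenced titration. Our probe ends sit side by side. There is no gap to fill and no insert to lose, so that titration is unnecessary here.

1. Include both standards, a known mixture of them and a water blank. These reveal wrong-probe ligation, unequal probe efficiency and background.
2. Mix the converted DNA with 5′-phosphorylated probes, denature and anneal at the panel's established temperature. The ligase needs a phosphate at a correctly paired junction.
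3. Add Ampligase in its NAD+-containing buffer and incubate for the usual time. Add no polymerase or dNTPs, because sealing a nick requires no synthesis.
4. Digest with exonucleases I and III, then heat-inactivate them. This removes linear probes that could contribute background.
5. Amplify with the common primers and the normal 200 µM of each dNTP. PCR consumes far more nucleotide than capture does, and nanomolar amounts would starve it.
6. Sequence and count the barcodes for each probe. Reads in which the two arms meet directly are the intended product, so keep them.
7. Calculate M/(M + U) at each site, where M and U are the counts for the methylated and unmethylated probes. Calibrate against the standards, since paired probes may not ligate equally well.
8. Flag sites with low counts or failed controls, because their fractions are unreliable. Report the remaining sites as usual.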